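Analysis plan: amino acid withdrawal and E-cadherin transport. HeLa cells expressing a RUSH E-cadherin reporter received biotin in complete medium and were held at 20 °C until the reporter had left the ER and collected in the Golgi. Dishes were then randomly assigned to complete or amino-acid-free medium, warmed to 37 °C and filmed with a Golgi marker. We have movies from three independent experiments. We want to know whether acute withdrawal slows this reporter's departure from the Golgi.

We will compare the existing curves directly. RUSH timing can mislead when cells are treated before or during release, because the measured time then includes any effect on biotin uptake and unhooking. Every RUSH cargo shares those steps, so a claim of generally slower ER export would need a second release mechanism and an endogenous cargo. Here, release was complete before the dishes were assigned to a medium. Withdrawal cannot have changed it, and those extra assays are unnecessary.

For each cell, we will measure background-subtracted reporter intensity within the Golgi marker's outline, updating the outline in every frame in case the organelle fragments. We will correct for bleaching, divide by the intensity at warming, and record the time taken to fall to one half.

We will average these times within each experiment and calculate three starved-to-fed ratios. We will report their geometric mean with a 95% confidence interval calculated on the log scale. An interval wholly above one will support slower Golgi departure of this reporter during acute withdrawal.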